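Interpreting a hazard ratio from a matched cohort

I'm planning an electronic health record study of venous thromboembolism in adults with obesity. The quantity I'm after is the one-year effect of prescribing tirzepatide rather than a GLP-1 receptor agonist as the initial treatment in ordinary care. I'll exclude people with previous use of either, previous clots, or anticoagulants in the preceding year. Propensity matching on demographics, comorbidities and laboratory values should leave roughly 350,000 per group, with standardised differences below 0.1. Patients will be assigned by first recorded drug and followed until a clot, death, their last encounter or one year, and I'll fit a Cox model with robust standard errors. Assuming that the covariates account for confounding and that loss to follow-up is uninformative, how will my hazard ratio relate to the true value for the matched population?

Stopping and switching deserve the first look, since perhaps a third to a half of patients will leave their initial drug within a year. If continuous treatment gave a hazard ratio of 0.70 and the groups differed in exposure for only 60% of follow-up, you might see roughly 0.80. But you want the effect of the initial prescription in ordinary care, which includes those later changes. Assignment by first drug measures exactly that, whereas censoring at a switch would change the question.

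I would also consider whether the effect varies over the year, because Cox regression weights periods by their observed events. Tirzepatide is newer, so shorter follow-up could favour the early months. Shifting a tenth of the weight between periods with ratios of 1.0 and 0.8 would move the estimate by only about 2%, however.

For comparison, a rough clot rate of 3 to 5 per 1,000 person-years, allowing for incomplete follow-up, gives around 800 to 1,500 events per group. The standard error of the log hazard ratio would be about 0.04 to 0.05, larger than that shift. With fewer than 1% having clots and probably around 1% or fewer dying, neither depletion of susceptible patients nor competing mortality should matter much.

Under your assumptions, the hazard ratio should therefore be approximately unbiased for the matched population, with a 95% interval of roughly 7 to 10% either side. Report it as the average one-year effect of starting tirzepatide rather than a GLP-1 receptor agonist, regardless of later adherence.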